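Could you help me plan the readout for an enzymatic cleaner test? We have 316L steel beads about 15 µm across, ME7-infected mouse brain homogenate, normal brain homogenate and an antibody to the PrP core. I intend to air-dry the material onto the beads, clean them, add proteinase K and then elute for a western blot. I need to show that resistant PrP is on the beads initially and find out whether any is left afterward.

The most important choice is how you define a positive. Because you digest before eluting, resistant PrP may appear as weakened bands at the original 25–35 kDa instead of moving to 19–30 kDa. Insisting on the familiar shift could make dirty beads look clean. Base your call on the contrast between infected and normal beads.

First, coat beads with each homogenate, drying and washing them in the same way. Prepare both bead types and both free homogenates with and without proteinase K. Try 25 µg/mL for 30 minutes at 37°C, with enough shaking to stop the beads settling.

Next, put reducing sample buffer directly into the digests, since removing the liquid would lose any released fragments. Heat for 10 minutes at 95°C and load equal bead equivalents of supernatant, which you should regard as infectious. Probe with your core antibody and image the whole 19–35 kDa region.

You have shown resistant PrP on the beads when four things are true:

- Both bead types give convincing bands without enzyme.
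- The enzyme clears normal beads and normal homogenate.
- Infected homogenate gives its usual shifted core.
- Infected beads keep some PrP at either position, with no set fraction required.

Clearing the normal beads is what excludes simple protection by steel, so titrate the enzyme if they stay positive. The unshifted pattern rests on narrow evidence, and this first blot will tell you whether your preparation shows it.

Then test the cleaner beside water and sodium hydroxide, using the same digestion and counting unshifted survivors as contamination.

Finally, check seeding activity by adding beads directly to a real-time quaking-induced conversion assay. Use the highest load at which normal beads stay negative. About 750 µg per well is a reasonable starting point for your bead size. Even with a blank blot, you will need a bioassay to claim that infectivity is gone.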